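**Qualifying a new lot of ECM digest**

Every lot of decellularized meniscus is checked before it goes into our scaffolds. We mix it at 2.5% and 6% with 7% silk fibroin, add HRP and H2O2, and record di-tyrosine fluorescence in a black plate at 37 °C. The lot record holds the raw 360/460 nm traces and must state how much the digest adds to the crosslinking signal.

1. **Run digest alone at both concentrations with the full HRP and peroxide doses.** Its background can sink for some ten minutes, further with more peroxide. A pre-peroxide reading or peroxide-free well cannot reveal that loss.
2. **Include silk alone, both blends, and digest lacking HRP.** These supply the comparison curves and show drift.
3. **Read before and just after dosing, then at intervals of five minutes or less.** Sparse readings can miss the trough. F(0) is the pre-dose value unless dilution matters, in which case use the next reading.
4. **Zero digest wells at their averaged trough, tmin.** From then on, use E(t) = F(t) − F(tmin), because zeroing earlier reads low. Log D = F(0) − F(tmin).
5. **Subtract F(0) from silk and blends, then plot each blend against silk plus E(t).** The ingredients may interact, so additivity needs checking.
6. **Add D to each blend's plateau.** If this rough allowance changes the verdict, record it as unresolved.
7. **Locate the trough afresh for each lot and concentration.** Little is known about its variability. Lots without one need only ordinary subtraction.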